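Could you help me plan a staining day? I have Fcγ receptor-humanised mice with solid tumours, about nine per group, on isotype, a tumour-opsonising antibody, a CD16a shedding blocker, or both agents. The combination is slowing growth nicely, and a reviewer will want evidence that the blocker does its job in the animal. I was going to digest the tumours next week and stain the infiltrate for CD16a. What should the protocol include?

Staining the infiltrate is the natural choice, but it can make a working blocker look like a failure. Tumour NK cells and macrophages can carry less CD16a under an effective combination. Receptor engagement and cytokines such as TGF-β may lower it independently of cleavage, though this remains unproven.

Base your claim on blood NK cells instead. Bleed into anticoagulant before removing the tumours, lyse the red cells and stain immediately on ice. Verify beforehand that your CD16 clone binds with the blocker present. Select live CD45⁺CD3⁻NK1.1⁺ singlets, leaving out myeloid cells and keeping CD16 out of the lineage gate. Using a fluorescence-minus-one threshold, report the percentage of each animal's NK cells that are CD16a⁺.

Ask first whether your opsonising antibody lowers that percentage against isotype. Cetuximab does, but support for the pattern is limited, and another partner may even raise it. If there is a loss, a higher value with the combination is your evidence. If there is none, stimulate NK cells with PMA and look for preserved surface CD16a and less soluble CD16a with the blocker.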